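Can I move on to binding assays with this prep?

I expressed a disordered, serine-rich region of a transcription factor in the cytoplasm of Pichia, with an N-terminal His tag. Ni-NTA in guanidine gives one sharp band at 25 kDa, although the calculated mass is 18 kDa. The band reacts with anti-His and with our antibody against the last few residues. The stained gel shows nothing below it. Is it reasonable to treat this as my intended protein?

A band's position reflects how a protein migrates, which depends on composition and attached sugars as well as length. That causes real trouble when yeast secretes a disordered protein rich in serine or threonine. Proteases can shorten it while O-mannosylation slows it, leaving a fragment that runs above the expected mass. Such a fragment may even copurify on nickel after losing its tag, probably through its own histidines.

You made yours in the cytoplasm, however. It never passed through the secretory pathway, so it has none of those mannose chains to disguise a cut. Disordered proteins commonly run somewhat high, often because they bind SDS poorly, and 25 kDa for an 18 kDa chain fits that ordinary explanation.

Your blots also provide the usual evidence of completeness, since one antibody sees the beginning and the other sees the end of the same sharp band. So yes, go ahead. Exchange it into assay buffer, check that it stays soluble, and measure its concentration. Report it as the full-length construct with an apparent mass of 25 kDa.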